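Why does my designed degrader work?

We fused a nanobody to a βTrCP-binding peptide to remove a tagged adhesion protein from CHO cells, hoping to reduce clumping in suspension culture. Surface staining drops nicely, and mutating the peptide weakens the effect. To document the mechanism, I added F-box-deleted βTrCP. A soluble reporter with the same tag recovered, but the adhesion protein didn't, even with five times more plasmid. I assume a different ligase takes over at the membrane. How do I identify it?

You haven't yet shown that there is a different one. F-box-deleted βTrCP can rescue one substrate and do nothing for a second that also needs βTrCP. Your soluble reporter therefore can't vouch for the membrane protein, and extra plasmid won't settle it. One unproven explanation is that the construct stops proteasomal destruction but allows lysosomal routing. Evidence for such misses is limited and comes from human cells, so check your hamster line directly.

Start by scoring each condition as staining without degrader divided by staining with degrader. Give every treatment and clone its own baseline. A score of one means the degrader does nothing. Then see whether MLN4924 and dominant-negative Cullin1 both lower the score, which would implicate an SCF ligase.

The decisive test is to remove both βTrCP paralogs with CRISPR, because they overlap and partial depletion may leave plenty. Antibodies can be unreliable, so sequence all copies of both genes, subcloning any mixed amplicons. Complete βTrCP2 loss can hamper growth. WD40-directed guides are a fallback if early cuts yield nothing, though they may leave some function.

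Next, stably put βTrCP1 into one batch of knockout cells and βTrCP2 into another. Recruiters can favor one paralog, as HIV-1 Vpu favors βTrCP2. If your design works as intended, the score will drop toward one in the knockout and recover with at least one paralog, possibly beyond its starting value. That recovery excludes a clonal oddity.

Test your peptide mutant across this panel too. It should match the intact degrader in the knockout and fall behind after add-back. Shared leftover activity suggests ligase-independent removal. A leftover difference may mean that you mutated another partner's binding site as well.

Throughout, include a known βTrCP substrate and an untagged, unaffected surface protein. Try several target expression levels, and measure both total and surface protein, since they may not recover together.

Go hunting only if removal continues in a verified double knockout where the known substrate is rescued. Otherwise, report βTrCP dependence if the add-back confirms it, without claiming direct ubiquitination.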